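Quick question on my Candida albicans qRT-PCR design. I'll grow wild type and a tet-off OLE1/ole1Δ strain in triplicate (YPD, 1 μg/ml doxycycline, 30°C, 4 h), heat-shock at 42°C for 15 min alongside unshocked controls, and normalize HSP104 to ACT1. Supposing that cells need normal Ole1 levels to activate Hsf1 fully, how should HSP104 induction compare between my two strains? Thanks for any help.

HSP104 is a direct Hsf1 target, and 15 minutes at 42°C should induce it strongly in wild type. In your conditional strain, doxycycline represses the only OLE1 copy, and four hours allows roughly two or three doublings, plus protein turnover, to lower Ole1 before the shock.

Could doxycycline itself distort the response? It would have to stress the cells appreciably, and 1 μg/ml is well below the 20 to 50 μg/ml often used to regulate Candida promoters. Both strains also receive it, in shocked and unshocked cultures alike, so any small direct effect is shared and would not explain a difference between them.

Normalize HSP104 to ACT1, calculate shocked relative to unshocked expression within each strain, and compare those ΔΔCt values across your triplicates.

If full Hsf1 activation needs normal Ole1 levels, HSP104 should still rise in the depleted strain, but its fold induction should be lower than in wild type.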